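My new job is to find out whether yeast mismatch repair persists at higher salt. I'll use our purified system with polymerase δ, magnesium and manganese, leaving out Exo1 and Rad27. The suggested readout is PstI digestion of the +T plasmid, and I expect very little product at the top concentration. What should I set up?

A little cutting needn't mean repair. PstI nicks +T sites that remain uncorrected, so a nearby nick across the duplex, probably from Mlh1-Pms1, releases fragments. I need the less vulnerable cytosine-cytosine mispair and a control that preserves nicking, with polymerase its only omission.

I won't subtract a tube lacking Msh2-Msh6, since polymerase δ can displace strands more freely there. Msh2-Msh6(F337A) tests mispair dependence while keeping displacement down.

At each salt concentration, I'll run complete, polymerase-free and F337A reactions on cytosine-cytosine, comparing fragments as a percentage of fragments plus full-length linear DNA.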